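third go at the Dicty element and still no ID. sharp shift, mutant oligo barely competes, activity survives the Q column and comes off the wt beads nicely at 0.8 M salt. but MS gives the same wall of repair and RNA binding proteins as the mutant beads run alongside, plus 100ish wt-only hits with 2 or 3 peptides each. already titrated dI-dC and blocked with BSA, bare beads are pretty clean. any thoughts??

My bet is that your factor is buried in background, possibly in the shared list, since some can stick to mutant beads. At two or three peptides, "wt-only" is often just sampling luck. I'd try crossing the beads, which preclears both samples and depletes the factor from the control.

Scale up five to tenfold and split the active Q pool between mutant and wild-type beads with matched DNA loading. After an hour in the cold, put the mutant-bead supernatant on fresh wild-type beads (your sample) and the wild-type-bead supernatant on fresh mutant beads (your control). Bind again, wash both at the highest salt that retains activity (find it with 0.1 M steps), and elute at 0.8 M.

Check by shift that only wild-type beads deplete the first supernatant, and only the final wild-type eluate is active. If depletion is poor, repeat round one in both halves. If mutant beads remove much activity, or it won't survive two incubations, instead bind once to wild-type beads with excess free wild-type or mutant competitor. Your factor should drop out only with wild-type competitor.

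Adding a tenfold excess of free mutant duplex gives repair proteins decoy ends, and about 50 µg/ml tRNA soaks up RNA binders. Make sure the bait is fully annealed, since single strands attract both groups. Drop the BSA in the last round and use low-bind tubes.

Background will remain, so run triplicates and rank by label-free intensity ratios or TMT, favouring hits with many spectra and peptides. If runs are limited, send one pair plus adjacent salt fractions and look for proteins that track the shift.

Before scaling up, estimate how much you have from a shift at saturating probe. Moles shifted roughly equal moles of active factor, and 1 pmol of a 50 kDa protein is 50 ng. A few femtomoles in the whole eluate means scale is the problem. If you have picomoles, request a parallel chymotrypsin digest, because Dicty factors often have long Asn and Gln tracts and can give few useful tryptic peptides.

Meanwhile, UV crosslink the complex, with cold competitors as controls, to get an approximate size. Screen your existing hits, shared ones included, for that size and DNA-binding domains, though yours may lack a recognised one. Test the best few by in vitro translation and gel shift, together as well as singly, since subunits can be inactive alone. That could spare you a fourth prep.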